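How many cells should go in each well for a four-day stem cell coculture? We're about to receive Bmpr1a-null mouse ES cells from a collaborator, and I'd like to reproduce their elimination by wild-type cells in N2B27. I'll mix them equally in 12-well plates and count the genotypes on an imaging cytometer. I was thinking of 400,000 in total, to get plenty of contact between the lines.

Start much lower, at 40,000 of each. Crowding weakens elimination of these mutants, so your plan could hide it. Whether proline depletion or signals from crowded cells are responsible is unsettled. Not every lab sees the same trend, so compare totals of 40,000, 80,000, 160,000 and 320,000, with monocultures at each total and daily feeding throughout. On days three and four, calculate final over seeded mutant number, and divide the mixed-well value by the monoculture value. Use a density where that ratio is well below one and the monocultures stay healthy.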